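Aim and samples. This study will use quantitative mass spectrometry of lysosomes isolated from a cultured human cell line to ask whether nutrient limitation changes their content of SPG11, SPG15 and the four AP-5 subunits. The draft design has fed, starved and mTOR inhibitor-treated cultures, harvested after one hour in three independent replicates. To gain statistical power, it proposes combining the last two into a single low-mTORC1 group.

Groups. Starved and inhibitor-treated samples will not be pooled. In cultured human cells, starvation recruits this complex to lysosomes, whereas Torin1 lowers lysosomal SPG11, SPG15 and all four AP-5 subunits. Averaging a rise with a fall could hide both.

Treatments. Each replicate will include fed cells, cells given 250 nM Torin1 in medium, and cells washed three times and held in PBS with calcium and magnesium, all for 1 h at 37°C.

Model. Log abundances will be normalized to resident lysosomal membrane proteins, including LAMP1. Treatment will enter as a three-level factor, with replicate as a block. We expect starved minus fed to be positive and Torin1 minus fed to be negative, and opposite signs will not be grounds for excluding samples.

Imaging. Matched coverslips will be stained for mTOR together with SPG15, with LAMP1 in parallel. We expect lysosomal mTOR to be lost after starvation and retained after Torin1.

Reporting. The primary result on nutrient limitation will be the starved minus fed contrast for each subunit, with the Torin1 contrast tabulated separately as a drug effect.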